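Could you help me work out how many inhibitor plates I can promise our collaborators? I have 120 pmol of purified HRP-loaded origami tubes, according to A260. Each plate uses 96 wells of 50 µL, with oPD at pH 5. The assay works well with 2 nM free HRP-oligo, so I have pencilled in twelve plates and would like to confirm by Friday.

Measure the tubes' activity before promising anything, because A260 only counts DNA. Tubes can run fivefold below free conjugate with oPD at pH 5, and lower with TMB, yet well-loaded closed cages can approach tenfold higher turnover with ABTS at pH 7.5. These conflicting outcomes remain unexplained, so assume neither.

Assay tube dilutions beside free conjugate in your screening buffer. Calculate r as the tubes' blank-corrected initial slope per nM divided by the conjugate's. Each plate needs 9.6/r pmol. If r were 0.2, your stock would cover only two plates.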